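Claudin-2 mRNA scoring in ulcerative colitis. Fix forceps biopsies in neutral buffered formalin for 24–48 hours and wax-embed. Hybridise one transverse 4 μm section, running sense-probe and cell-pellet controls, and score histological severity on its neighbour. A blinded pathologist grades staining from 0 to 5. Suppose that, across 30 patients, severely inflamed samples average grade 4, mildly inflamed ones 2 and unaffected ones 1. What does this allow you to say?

Your fixation is suitable for in situ hybridisation, and scoring severity on the neighbouring section ties the two measurements to almost the same tissue, which matters in a small biopsy. The main thing I would consider is the plane of section. Claudin-2 is normally concentrated towards the crypt base, so a superficial transverse cut could score lower than a deep one. To create your whole gradient, though, depth would have to track severity consistently across patients. Variable orientation is more likely to add scatter, and you can check on the existing slides that comparable crypt levels are represented.

Inflamed tissue also contains different cells. Granulocytes can bind probes or generate detection background, but that should appear with the sense probe too, and it would lie in the infiltrate or crypt abscesses, where a pathologist can distinguish it from epithelial staining. Ulceration removes the cells that express claudin-2, so it would tend to weaken your trend. Expansion of immature, regenerating epithelium could contribute to the rise, but that would be a real increase in claudin-2-expressing cells and affects only how you explain it.

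Assuming the controls behave and the signal is epithelial, you can say that claudin-2 mRNA staining increases with local histological severity in ulcerative colitis, from an average grade of 1 in unaffected tissue to 2 in mild and 4 in severe inflammation. The grades are ordinal, so 4 versus 1 does not mean four times as much transcript. The pattern fits claudin-2's known role in forming cation and water pores at tight junctions, but it does not by itself show more protein, a leakier barrier, or whether the increase precedes or follows inflammation.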